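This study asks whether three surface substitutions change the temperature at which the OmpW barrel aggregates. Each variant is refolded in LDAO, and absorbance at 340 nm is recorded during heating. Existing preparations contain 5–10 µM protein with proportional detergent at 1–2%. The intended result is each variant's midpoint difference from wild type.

Turbidity curves arise as heated proteins associate, in a process that added protein promotes and added detergent can hinder. These influences need not cancel at a constant ratio. Detergent can apparently dominate despite a large micelle excess, giving stronger preparations higher midpoints. Existing preparations will therefore not be compared directly.

Calibration will use wild type in a fivefold protein series at 1% LDAO and an eightfold constant-ratio series covering 0.5–4%. Both will be scanned at 0.5, 1, 2 and 5°C/min. Their trends will be estimated separately because they may oppose each other. Prior support is confined to one barrel variant, so no direction will be imposed.

Blank-corrected traces will be fitted to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where Tm is the midpoint and w the width. Missing transitions will receive no value.

The primary comparison will use independent refoldings at a single protein concentration, detergent concentration and rate, selected for good folding, consistent oligomeric state, complete transitions and linear trends. Differences will describe apparent aggregation resistance, without implying equilibrium stability.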